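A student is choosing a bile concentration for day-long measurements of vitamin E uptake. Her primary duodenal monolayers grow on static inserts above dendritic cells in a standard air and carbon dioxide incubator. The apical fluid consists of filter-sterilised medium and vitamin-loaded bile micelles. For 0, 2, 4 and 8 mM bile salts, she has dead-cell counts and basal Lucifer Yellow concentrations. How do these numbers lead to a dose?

Begin with what determines damage. In an apically hypoxic culture containing live commensals, bile acts on both epithelium and bacteria, and the combination can be healthy even when each alone is destructive. Bile-only wells then cannot set the dose. Her cultures are aerobic and sterile, so that interaction is absent, and the usual dose-response reading holds.

Next, connect damage to dye. Let a monolayer have area A and permeability P, with apical dye concentration Ca. While little dye has crossed, Ca is nearly constant and backflow is negligible, so the amount transferred in time t is P × A × Ca × t. This equals the amount recovered below, basal volume Vb times basal concentration Cb. Hence:

P = Vb × Cb / (A × t × Ca).

Bile injury raises P, the dead-cell fraction, or both. She should compare each with its value at 0 mM, set margins from replicate variation, and reject doses exceeding either margin. Among those remaining, she takes the one nearest the fasted level of about 4 mM.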